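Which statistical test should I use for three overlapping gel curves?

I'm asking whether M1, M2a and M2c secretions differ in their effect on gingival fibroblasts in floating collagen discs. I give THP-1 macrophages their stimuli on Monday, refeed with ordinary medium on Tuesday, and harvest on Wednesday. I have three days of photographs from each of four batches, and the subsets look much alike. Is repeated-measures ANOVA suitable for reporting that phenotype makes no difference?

**Best answer**

No test can recover what you aspirated on Tuesday. Most M1 TNF-α, IL-1β and IL-18 comes out on the first day, so Wednesday's harvest may lack the signals that set M1 apart. You can't simply switch to Tuesday's medium, because leftover LPS/IFN-γ affects the discs too.

Save both harvests from three or more batches. Measure those cytokines plus IL-8, MCP-1, TGF-β, IL-12 and the cytokines you added. The evidence on timing is narrow, so this check matters. If the subset signatures survive refeeding, your current medium may be fine.

If they fade, spike fresh medium with recombinant factors at each subset's average Tuesday levels, leaving out the stimuli. Run this mix with and without stimuli, beside Tuesday's medium, plain medium and stimuli alone. Age the stimuli for 24 hours in cell-free medium first. Keep serum equal, preferably at 2.5%, and follow the discs for 72 hours.

Mix plus stimuli should behave like Tuesday's medium. If it doesn't, suspect a missing factor or wrong dose. If it does, run your statistics on the stimulus-free mixes.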